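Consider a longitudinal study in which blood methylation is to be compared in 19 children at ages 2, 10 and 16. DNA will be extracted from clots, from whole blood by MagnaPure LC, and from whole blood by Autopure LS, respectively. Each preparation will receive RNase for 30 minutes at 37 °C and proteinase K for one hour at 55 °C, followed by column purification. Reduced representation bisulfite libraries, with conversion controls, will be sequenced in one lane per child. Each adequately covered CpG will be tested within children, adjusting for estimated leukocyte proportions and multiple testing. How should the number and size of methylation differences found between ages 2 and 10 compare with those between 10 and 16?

My starting expectation is that blood methylation changes fastest in early life and then slows as the immune system matures. The first interval is also longer, eight years against six. Puberty should alter some sites, but probably too few to reverse that order.

I do notice that each age has its own extraction method, so no statistical adjustment could separate the two. Could extraction really produce the pattern? Reduced representation bisulfite sequencing was developed on clean, largely intact genomic DNA. It relies on MspI cutting freely, on fragment ends coming mostly from that digestion, and on the DNA being free enough of protein to denature and convert. Extraction doesn't add or remove covalent methyl groups, so the main route to bias would be contaminants. Here every preparation gets the same RNase, proteinase K and column cleanup, and the controls check conversion. To create many significant sites in 19 children, I would need consistent shifts of roughly several percentage points, and I expect any residual effect to be smaller.

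What about the clots, which are presumably also the oldest material? Their DNA may be more broken, but the assay uses fragments of only about 40 to 220 bases. Moderate breakage should mainly cost coverage, with little effect on the methylated fraction at well-covered sites. Clots also retain the leukocytes, so I am still measuring white-cell DNA. The shift from lymphocytes towards neutrophils after age 2 is large enough to matter, but the composition adjustment addresses it, even if imperfectly.

I therefore expect clearly more differences, and generally larger ones, between 2 and 10 than between 10 and 16, where few may survive multiple-testing correction. Comparing the same CpGs, adequately covered at all three ages, I would read that contrast as mainly developmental.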